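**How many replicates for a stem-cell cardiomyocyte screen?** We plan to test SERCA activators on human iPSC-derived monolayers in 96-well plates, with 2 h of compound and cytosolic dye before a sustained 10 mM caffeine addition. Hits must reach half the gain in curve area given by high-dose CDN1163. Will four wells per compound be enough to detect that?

**Best answer:** Your replicate number rests on an effect size borrowed from a positive control. When a control boosts the signal by an additional route, it sets a target that well-behaved candidates may never reach.

Curve area reflects how long Ca²⁺ lingers as well as how much is released. If CDN1163 prolongs your transients, you'll plan for an enormous effect, use too few wells, and discard real activators.

There is reason to suspect it will. In HL-1 cells, a 2 h exposure raises the peak but also takes half-decay from roughly 3 s to as much as 50 s, perhaps by slowing Na⁺/Ca²⁺ exchange. Other activators stay around 3–5 s. Your cells may differ, so run one pilot plate of vehicle and a CDN1163 dose series, sampling at least every 2 s for three minutes, and see whether decay lengthens.

Calculate replicates from that plate's scatter in peak minus baseline, aiming to detect around 150% of vehicle as a starting target. In the screen, keep vehicle as the denominator, measure half-decay in every well to flag marked slowing, and use CDN1163 only to show that the plate responds.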